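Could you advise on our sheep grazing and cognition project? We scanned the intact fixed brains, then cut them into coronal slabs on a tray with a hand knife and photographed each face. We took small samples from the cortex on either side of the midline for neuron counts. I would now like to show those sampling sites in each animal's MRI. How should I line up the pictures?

Align each picture twice, using a separate 3D mask for each hemisphere. The halves can apparently slide lengthwise while the fissure opens, creating a depth jump that one smooth surface misses.

End both fits by optimizing sparse in-plane and through-plane displacements together. Human brains can need 6 to 7 mm of depth freedom, so start well above 3 mm.

Combine them as T = wT_left + (1 − w)T_right, with w dropping smoothly from one to zero across the midline. Blending has only been judged visually, so verify it against independent landmarks in your sheep.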